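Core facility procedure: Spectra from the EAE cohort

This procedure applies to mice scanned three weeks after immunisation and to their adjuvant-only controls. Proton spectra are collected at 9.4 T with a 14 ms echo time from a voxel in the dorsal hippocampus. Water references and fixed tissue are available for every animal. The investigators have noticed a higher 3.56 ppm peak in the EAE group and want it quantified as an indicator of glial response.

This peak needs reinterpreting in mouse lumbar grey matter, where abundant glycine appears to dominate it. Our voxel is hippocampal. Glycine is low there, so the usual myo-inositol assignment applies.

1. Review voxel placement and linewidth against the normal brain criteria, because inconsistent tissue sampling or poor shimming can bias a group comparison.
2. Run the standard sequence-matched brain fit up to 4.2 ppm, so that myo-inositol's other resonances inform the estimate. Glycine can stay in the basis if already present, but no extra assignment scans are needed.
3. Apply the routine Cramér-Rao limit of about 15% and state how many mice remain in each group, so that readers can judge the exclusions.
4. Compare creatine with water before forming ratios, since a creatine decrease would mimic a metabolite increase.
5. Report a confirmed rise as increased myo-inositol, consistent with a glial response. The marker is indirect, so use the fixed tissue for astrocyte and microglial stains if the investigators want cellular confirmation.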